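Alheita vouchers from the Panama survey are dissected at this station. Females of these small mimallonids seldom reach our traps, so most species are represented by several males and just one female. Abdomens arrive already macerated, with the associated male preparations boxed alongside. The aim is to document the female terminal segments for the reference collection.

1. **Examine and image the tip dorsally and ventrally before extending, brushing or rinsing it.** Pouches flanking the papillae anales may contain unattached setae, apparently from a mate, and extension can drive most out.
2. Draw the segments out slowly, saving released material by side, because it is easily discarded as dirt.
3. Image both aspects again. Evidence for this loss is sparse, so check each specimen for changes.
4. Compare saved setae with the male's deciduous setae and the female's own, using separate dishes and tools, since contamination could mimic transfer.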